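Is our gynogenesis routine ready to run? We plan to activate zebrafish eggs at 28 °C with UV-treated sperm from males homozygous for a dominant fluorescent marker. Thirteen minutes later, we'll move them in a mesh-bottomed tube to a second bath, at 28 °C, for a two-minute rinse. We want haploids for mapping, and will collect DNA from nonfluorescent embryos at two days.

Best answer: Surviving paternal DNA is the usual concern, but your marker lets you exclude embryos sired by intact sperm.

What catches my eye is a step timed to a moment when the embryo is changing fast. A stress applied then can achieve its purpose yet do very different amounts of harm from one stage to the next. For that to matter, though, there has to be a stress. Your transfer has the timing of a genome-doubling shock, but both baths are at rearing temperature.

Had the second been at 42 °C, you would be heating while the pronuclei converge, which embryos tolerate poorly for unknown reasons. They do best at about 18 minutes, between fusion and first mitosis. Since you heat nothing, that window has no bearing on your haploids. Rinse at 13 minutes and collect as planned.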